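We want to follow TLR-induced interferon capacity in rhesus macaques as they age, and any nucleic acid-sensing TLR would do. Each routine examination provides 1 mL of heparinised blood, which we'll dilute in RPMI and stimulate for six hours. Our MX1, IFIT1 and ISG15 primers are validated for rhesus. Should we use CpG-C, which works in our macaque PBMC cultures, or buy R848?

With monkeys, people first ask whether the detection reagents cross-react, but your primer validation covers that.

What I would question is the reassurance you draw from a different sample preparation. Activity in washed cells may not survive the move into a complete fluid, and chemically unlike ligands can fare differently even when their receptors feed similar pathways. Your familiar option is an oligonucleotide proven in PBMCs, and the alternative is a small molecule. If the former loses its interferon effect in blood, you would underestimate every animal's capacity and could miss a decline with age, using samples you can never collect again.

Human ACD blood stimulated for six hours can answer CpG-C and ORN-8L with predominantly IL-1/NF-κB genes and no evident interferon signature. R837 and R848, both small molecules, do induce interferon in that assay. The cause hasn't been pinned down, and results vary across laboratories. Since your species and anticoagulant also differ, I can only suspect the same outcome.

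As you don't need TLR9 specifically, I favour R848, subject to a pilot. Using spare heparinised blood, titrate both agonists, with recombinant IFN-α to confirm responsiveness and matched PBMCs to confirm CpG-C activity. Score your interferon genes separately from IL1B, IL6 and TNF, against each animal's unstimulated well. Expect some inflammation from R848 too, and commit to it once it gives reproducible interferon gene induction in your blood samples.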